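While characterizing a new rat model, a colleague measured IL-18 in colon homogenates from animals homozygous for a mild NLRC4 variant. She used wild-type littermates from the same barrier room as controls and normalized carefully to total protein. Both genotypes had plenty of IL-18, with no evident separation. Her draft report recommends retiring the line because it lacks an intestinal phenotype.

Retirement would be premature. Resident microbes may be inducing enough IL-18 in all these rats to drown out the variant. If germ-free rederivation is available, compare both genotypes germ-free and barrier-housed, and test whether their difference grows without microbes. The control background should largely fade, while variant-driven production can continue. Confirm any excess by blotting for cleaved IL-18. This reasoning is borrowed from a single mouse line, so check that germ-free wild-type rats actually lose most of their IL-18. Meanwhile, report the phenotype as unresolved.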